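When acceptance requires a strong signal, real but inconspicuous cases are lost before anyone examines them.

The network program HotNet2 illustrates this. It picks interacting disease genes from a shortlist and cannot rescue those left off. In small studies, a strict significance cutoff excludes many causal genes, although an indiscriminately long list admits false ones.

Metabolite mass spectrometry has a similar dependency. Software deduces a compound's mass from several related ions, and an early intensity filter can delete all but the strongest. In both fields, later analysis inherits whatever the first gate lost.

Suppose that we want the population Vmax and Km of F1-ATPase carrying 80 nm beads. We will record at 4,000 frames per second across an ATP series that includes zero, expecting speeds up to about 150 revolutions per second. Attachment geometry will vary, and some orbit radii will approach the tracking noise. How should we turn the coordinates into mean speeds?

We too need a gate for candidates of unequal clarity, and a demanding one would leave an unrepresentative sample. Visible circles are the counterparts of significant genes and strong ions. Keeping only those can sacrifice most rotors. In F1 they can also be the slower ones, reducing Vmax by around a fifth while Km and fit quality give no warning. Wider admission alone fails, however, because noise makes angle tracking miss revolutions.

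Use spectra for both decisions. After removing bead pairs and jumping tracks, compute forward power F and reverse power R from x + iy. Calculate sum(F − R)/sum(F + R) up to 2,000 Hz, starting at 5% of the typical rotation rate. For pausing beads, retain the longest stretch above one-third of maximum speed. Initially require scores of 0.15 overall and 0.2 while spinning, and a fitted Gaussian covering at least 80% of the area of F − R. Tighten until almost no zero-ATP beads pass, then average the Gaussian centres at each concentration and fit the kinetics.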